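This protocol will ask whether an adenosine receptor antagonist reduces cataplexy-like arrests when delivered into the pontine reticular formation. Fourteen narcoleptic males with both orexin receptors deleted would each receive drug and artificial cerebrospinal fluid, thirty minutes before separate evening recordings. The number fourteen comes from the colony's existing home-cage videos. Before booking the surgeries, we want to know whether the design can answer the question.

Every count in this experiment will come from a mouse that has been implanted and freshly infused. Those procedures together can nearly eliminate arrests without any drug, whereas intraperitoneal saline leaves them frequent. The reason is unknown. Home-cage videos therefore cannot justify fourteen animals, and the design is amended as follows.

Five mice with dependable arrests will be filmed twice before surgery, twice after recovery without infusion, and twice after vehicle, with wheel running scored throughout.

A decline seen only after infusion will prompt a trial of remote delivery. A decline with the implant alone will prompt a trial of smaller hardware. Neither is known to work, so vehicle recordings will be repeated afterward.

The final vehicle mean and variability will set the sample size. The primary analysis will compare drug with vehicle in the same mice, treated in random order four or five days apart.

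We will book the full cohort only if vehicle leaves enough arrests to show a reduction. Otherwise we will give the antagonist intraperitoneally.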